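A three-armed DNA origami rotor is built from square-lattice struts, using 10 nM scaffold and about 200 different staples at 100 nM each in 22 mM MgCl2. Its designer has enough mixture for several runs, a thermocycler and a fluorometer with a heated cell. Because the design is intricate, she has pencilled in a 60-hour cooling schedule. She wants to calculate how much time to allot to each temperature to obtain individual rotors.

A schedule guessed from complexity would probably spend most of its hours warming finished rotors, which appears to promote aggregation. The necessary time can be derived from scattering.

For small particles, intensity follows I ∝ Σ nM², where n is number concentration and M is mass. Each staple has about 1/200 of the scaffold's mass, so 2,000 staples per scaffold contribute only 2,000/200² = 5% as much signal. Folding doubles the scaffold's mass, ideally quadrupling its intensity, although real rises can be smaller. A large rise therefore marks folding, and its plateau marks the end of useful time at that temperature.

Set excitation and detection to 350 nm, denature at 67 °C, and record 30 minutes per degree while cooling. Keep only the strongly rising steps, which may lie above 60 °C. Allow 10–30 minutes for fast steps and about an hour for those still climbing. Run 15 minutes at 67 °C, then these dwells, then cool quickly to 4 °C.

Aggregation also raises M, and the evidence for short programs covers few designs, so confirm monomers by gel and imaging.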